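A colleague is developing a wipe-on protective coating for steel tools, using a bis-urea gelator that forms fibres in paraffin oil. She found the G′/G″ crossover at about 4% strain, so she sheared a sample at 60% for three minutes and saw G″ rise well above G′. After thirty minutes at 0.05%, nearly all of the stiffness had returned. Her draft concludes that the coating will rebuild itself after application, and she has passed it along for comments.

The conclusion is premature. Wiping imposes strains far above 60%, and G″ exceeding G′ does not establish that the fibres were broken. Gels of this type can rebound from moderate yielding yet regain very little after severe shear.

She should take a new sample from 100% to 700% in 100% increments, holding each for three minutes with thirty minutes at 0.05% afterwards, and express every recovered G′ against the original baseline. She should then confirm both extremes on fresh samples with roughened plates, resting her claim chiefly on recovery after 700%.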